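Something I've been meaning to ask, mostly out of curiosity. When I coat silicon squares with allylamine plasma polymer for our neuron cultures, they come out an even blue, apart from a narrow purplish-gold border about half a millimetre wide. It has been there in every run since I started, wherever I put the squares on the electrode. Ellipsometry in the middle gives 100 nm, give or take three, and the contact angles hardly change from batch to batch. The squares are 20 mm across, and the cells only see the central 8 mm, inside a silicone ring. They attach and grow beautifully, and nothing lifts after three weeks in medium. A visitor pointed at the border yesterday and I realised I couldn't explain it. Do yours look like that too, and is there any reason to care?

That border is a normal edge effect on plasma-coated silicon, and there is no reason to care about it in your cultures.

The blue is an interference colour, as in a soap bubble, and is what you would expect from about 100 nm of polymer on silicon. Somewhat thinner films look purple and then brownish gold, so your coating probably tapers over the last half millimetre. The edge of the chip distorts the electric field in the plasma sheath, changing the local balance between deposition and ion bombardment. Each square creates this distortion itself, which is why the border follows it around the electrode.

Your cells sit more than 5 mm from that strip, and the even blue shows that the film beneath them is uniform. With steady ellipsometry, consistent contact angles and three weeks without lifting, you can carry on exactly as you are. The colour even gives you a free thickness check, since a run that drifts appreciably will come out a different shade in the middle.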